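An immunologist who puts equal attractant inside and outside a collagen droplet naturally assumes that the cells within have no direction to follow. Yet they can drift outward, possibly because collagen holds some attractant and leaves a faint gradient. Subtract that drift from the response to a deliberate gradient, and real navigation may be subtracted with it.

Drug developers place similar trust in an antibody that carries a cell-killing drug but recognises no target. In culture, it can kill as well as a targeted antibody of moderate affinity, probably because nonspecific killing sets in before much binding occurs. A candidate that would excel against tumours in mice may be discarded.

The chemistry differs, but each yardstick produces some of the very effect it is supposed to measure.

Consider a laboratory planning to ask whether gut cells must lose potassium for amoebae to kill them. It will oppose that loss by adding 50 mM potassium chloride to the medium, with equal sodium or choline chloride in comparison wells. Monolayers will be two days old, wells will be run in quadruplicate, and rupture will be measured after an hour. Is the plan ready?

Here the yardsticks are the sodium and choline wells, and they too are active. At this dose either salt can prevent most killing, perhaps osmotically, perhaps by affecting potassium channels. As with the droplet, subtracting the control removes much of the effect. As with the antibodies, the control leaves almost no room to outperform it. The laboratory could conclude that any salt will do, although potassium works at roughly a third of the sodium dose.

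Before running, it should replace the single dose with a doubling series of each salt, from about 1.5 to 50 mM, alongside wells given no extra salt. Potassium sulfate, at half the molarity, supplies the same potassium without chloride. After correcting for leakage without amoebae, find the dose of each that cuts killing by half. The evidence for selectivity is that both potassium salts reach this point together, reliably ahead of sodium and choline.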